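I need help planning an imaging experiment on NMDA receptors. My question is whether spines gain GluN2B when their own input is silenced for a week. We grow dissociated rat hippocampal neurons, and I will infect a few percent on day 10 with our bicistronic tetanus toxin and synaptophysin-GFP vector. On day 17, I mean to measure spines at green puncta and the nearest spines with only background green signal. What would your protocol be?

Keep your silenced group, and take your controls from different coverslips. Background-level GFP does not certify a working terminal. In cultures like yours, many terminals have no intact VAMP2, the fusion protein this toxin attacks, and still show no green. To the extent that your nearest spines face silent inputs, a true GluN2B gain will be diluted.

On day 10, infect sister coverslips with a matching virus encoding synaptophysin-GFP alone. On day 17, stain and image both sets together. Score a spine only when a labeled terminal clearly touches it, whichever virus was used. Then compare GluN2B between the sets, repeating over independent dissections.

Those controls are free of toxin and subject to the same viral selection of neuron types. They no longer share a dendrite with the silenced spines, and overall firing may vary between cultures. I recommend them as a safeguard, since a direct comparison of the designs is lacking.

If adjacent spines are essential, admit only those whose terminals take up FM dye when stimulated. Otherwise, build the experiment around the reporter-only coverslips.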